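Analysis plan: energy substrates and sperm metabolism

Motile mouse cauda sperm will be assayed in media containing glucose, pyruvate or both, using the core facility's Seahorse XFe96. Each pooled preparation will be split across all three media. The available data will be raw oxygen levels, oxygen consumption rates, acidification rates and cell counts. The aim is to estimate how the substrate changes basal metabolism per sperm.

Loading. Attachment adds handling that may be unnecessary. On the XFp, about 8 × 10⁶ suspended B6D2F1 sperm per 200 µl yield stable respiration and acidification, with oxygen fully restored between readings despite the density. Transfer to the XFe96 is unconfirmed, so we will test this load there with our own mice.

Pilot. Eight drug-free cycles (mix two minutes, wait one, measure three) will precede rotenone and antimycin A at 1 µM each. Acceptance requires complete recovery of raw oxygen in every cycle, flat rates from the third, and lower oxygen consumption after inhibition. If recovery falls short, we will try longer mixing or fewer cells and reassess.

Calculation. The mean of cycles three to six will be divided by the product of sperm concentration and chamber volume, since the sensor samples only part of the well. Concentration will come from a mixed 10 µl post-run sample. The XFp chamber holds 2 µl, but we will use the manufacturer's XFe96 value.

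Dispersion. The calculation assumes a uniform suspension, and unequal settling could imitate a substrate effect. Wells will therefore be inspected before being mixed for counting.

If the pilot passes, all three media will be assayed without attachment.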